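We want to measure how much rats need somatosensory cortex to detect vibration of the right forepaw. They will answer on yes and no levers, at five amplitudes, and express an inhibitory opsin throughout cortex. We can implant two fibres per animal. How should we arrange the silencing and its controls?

A one-sided stimulus invites one-sided silencing, which could change more than you intend and have it all counted as lost sensation. In one bacterial kinase, a substitution meant only to prevent phosphorylation misleads, probably because it also separates subunits.

Your extra change would be imbalance between hemispheres. That is probably why, in mouse whisker tasks, contralateral silencing can favour "no" and ipsilateral silencing "yes", exaggerating the deficit. Evidence across labs is uneven, so for rat paws this needs checking.

Place a fibre over each forepaw area. Interleave left, right and bilateral silencing with laser-off trials, matching light per site and adding zero amplitude. If false alarms shift oppositely with each side and normalise with both, take the bilateral sensitivity loss as your estimate, however small.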